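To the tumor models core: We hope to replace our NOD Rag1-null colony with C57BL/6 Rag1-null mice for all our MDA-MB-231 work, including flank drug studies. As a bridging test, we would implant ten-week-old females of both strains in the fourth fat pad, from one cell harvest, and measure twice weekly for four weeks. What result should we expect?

Reply: People usually fear T cell rejection in C57BL/6, but your Rag1-null animals have no mature T cells.

Notice, though, that you would qualify a replacement in one setting and then use it in another. How much a host matters depends on the tissue around the graft, so agreement need not travel between locations.

For this line, expect similar fat pad tumors in the two strains, yet smaller flank tumors in C57BL/6. The fat pad may supply support that this host otherwise lacks, although that is untested. Your bridge could pass and leave your drug studies short of usable tumors.

Testing only the flank has its own blind spot, since the effect of losing host integrin α11 can be detectable only in the fat pad. Please book both sites, randomizing within strain, with 2.5 million cells in 100 µL PBS and no Matrigel unless engraftment requires it. Compare around day 21, with a strain ratio and confidence interval for each site. Accept a match only for the site where you measured it, and keep NOD for flank work meanwhile.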